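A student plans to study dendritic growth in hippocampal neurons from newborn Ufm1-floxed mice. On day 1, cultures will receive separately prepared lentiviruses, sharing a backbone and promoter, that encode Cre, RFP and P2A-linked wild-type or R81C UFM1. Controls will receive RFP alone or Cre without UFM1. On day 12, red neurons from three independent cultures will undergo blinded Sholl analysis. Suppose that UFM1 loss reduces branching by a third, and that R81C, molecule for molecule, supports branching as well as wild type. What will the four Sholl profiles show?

Three profiles should roughly overlap: RFP alone, Cre with wild-type UFM1, and Cre with R81C. The profile for Cre without UFM1 should lie below them, with roughly a third fewer intersections overall. Each curve will rise with distance from the soma, peak where the arbor is most branched, and fall towards the tips. The information given does not tell us whether the knockout's peak will also shift.

RFP-only neurons retain their endogenous gene and define normal branching. Cre removes that gene, and branching suffers as the existing protein runs down. In both rescue groups, the virus that delivers Cre also supplies replacement UFM1, so expression begins while the endogenous protein is still present. Since R81C works as well as wild type per molecule, either should sustain normal growth through day 12.

Could separately prepared viruses supply different amounts of UFM1 and pull the two rescue curves apart? Their titres may well differ, but that chiefly changes how many neurons turn red, and only red neurons are scored. Each of those carries the UFM1 sequence in the same backbone under the same promoter. Titre can also change the number of copies per cell, but to separate the curves, one preparation would have to leave visibly expressing neurons short of UFM1, or supply a harmful excess. Ordinary lentiviral expression is likely to meet the need for this small, recycled modifier, whose attachment to targets is controlled by its conjugating enzymes. Modest differences in supply should therefore have little effect on branching.

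The expected result is rescue by both constructs, with no consistent difference between R81C and wild type across the three cultures.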